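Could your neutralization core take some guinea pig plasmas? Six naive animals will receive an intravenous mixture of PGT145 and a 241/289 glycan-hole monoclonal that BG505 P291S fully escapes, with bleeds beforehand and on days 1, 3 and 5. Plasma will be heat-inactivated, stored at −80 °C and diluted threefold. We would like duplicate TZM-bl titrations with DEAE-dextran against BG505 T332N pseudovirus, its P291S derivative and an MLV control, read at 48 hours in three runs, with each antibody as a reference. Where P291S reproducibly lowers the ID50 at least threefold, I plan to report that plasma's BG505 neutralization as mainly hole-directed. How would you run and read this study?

Let's start with what a threefold shift means. P291S restores the glycosylation site at 289 and removes the hole antibody's activity, leaving PGT145. If the two contribute roughly additively, a fall to one third of the parental ID50 means that about two thirds of the activity was hole-directed, which fits the word "mainly".

Could the mutation also weaken PGT145 neutralization? That would exaggerate the shift, but PGT145 binds the apex, away from this site, and its reference curves on both viruses will expose any difference in sensitivity. The separate epitopes also make direct competition unlikely. Similarly, DEAE-dextran is a polycation and could influence an antibody with an acidic, sulfated binding loop like PGT145's, but it is present with both viruses and the references, so we would see any unequal effect.

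Next we have the plasma itself. Heating removes guinea pig complement activity while generally sparing IgG, as does storage at −80 °C. Anticoagulant or other plasma components could inhibit infection or harm cells at low dilutions, but the prebleeds and MLV control should reveal that. Naive animals are unlikely to mount much response against the infused antibodies within five days, and they have seen no Env. The two monoclonals may clear at different rates, but that would be a real change in composition, properly captured by reporting each plasma separately.

Finally, threefold dilution steps do not restrict us to threefold resolution, because ID50 is interpolated from the curve. A mutant titre below the starting dilution simply gives a lower bound on the shift, and a plasma missing the cutoff may still contain some hole-directed activity.

I would go ahead as planned. With this defined mixture, complete escape and the existing controls, I am fairly confident that a reproducible drop of at least threefold can be reported as mainly hole-directed, with little risk of misassignment.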